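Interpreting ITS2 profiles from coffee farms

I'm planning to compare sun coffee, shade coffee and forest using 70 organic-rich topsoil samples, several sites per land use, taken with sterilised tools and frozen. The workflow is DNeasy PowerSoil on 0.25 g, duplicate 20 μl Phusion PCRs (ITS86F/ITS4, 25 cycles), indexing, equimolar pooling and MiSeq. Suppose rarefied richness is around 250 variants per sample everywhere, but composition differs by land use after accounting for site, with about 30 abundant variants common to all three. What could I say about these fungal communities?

The obvious reading is that land use is associated with which fungi are present and in what proportions, while the number of variants per sample stays about the same. The 30 shared variants would be a core of fungi common to forest and both coffee systems.

Since you list no extraction or PCR blanks, it is worth asking whether that core could come from the reagents, which would also put the same variants in every sample. For contaminants to become abundant, though, their DNA would have to rival the sample's own. That can happen with nearly sterile material, but 0.25 g of organic-rich topsoil typically holds, roughly, millions of fungal ITS copies or more, against traces in reagents. With sterilised tools and a modest 25 cycles, those traces should make up a negligible share of the reads. Nor would a common reagent background create differences between land uses. Blanks are still worth including, but an abundant shared core is just what you would expect from widespread soil fungi such as Mortierella, Trichoderma and Fusarium.

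The straightforward reading therefore holds. You could report that sun coffee, shade coffee and forest soils have similar ITS2 richness, about 250 variants per sample at your rarefaction depth, but differ in composition after accounting for site, while sharing about 30 abundant variants. Give the proportion of variation explained by land use, show which pairs of land uses differ, and name both the core taxa and those whose relative abundances shift most.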